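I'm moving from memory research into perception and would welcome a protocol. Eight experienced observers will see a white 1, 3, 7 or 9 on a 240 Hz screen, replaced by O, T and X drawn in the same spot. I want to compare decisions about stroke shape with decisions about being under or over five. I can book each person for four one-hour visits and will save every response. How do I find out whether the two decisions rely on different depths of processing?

Each response in such an experiment can come from seeing the digit or from guessing, and the digits are not equally easy. Your mask yields more errors on 1 and 7 than on 3 and 9. Shape groups those hard digits, magnitude splits them, and shape typically wins, clearly so only around 30 to 50 ms.

The probable explanation is that people say "straight" when they see nothing, which pays off only for shape. This is just partly tested, and shape may need less information as well. Calibrating the average leaves the imbalance intact, and switching to d′ does not remove the advantage. Use your visits as follows.

1. Run both decisions and a present/absent task on the same digits. Leave half the detection trials blank.
2. Choose about seven target-to-mask onset intervals, from roughly 8 to 100 ms, to cover chance through ceiling. Collect around 100 trials per task at each, which takes about three hours a person.
3. Describe the chance of seeing as s = 1−exp(−(interval/α)^β). Crucially, each digit has its own α, and that value stays the same in every task. Add an α for seeing that a blank is empty, and keep one β.
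4. Predict accuracy as s + (1−s)g, with one guessing rate per task determining g. For instance, someone who guesses "straight" with probability q has g = q for 1 and 7, and 1−q for 3 and 9. Fit each observer's hit and false-alarm rates.
5. Fit again with three task α values in place of the four digit values, retaining the remaining parameters, and compare AICc.

Boosting the contrast of 1 and 7 is an unproven alternative that could introduce a new category cue, so rely on the model comparison. If the digit model is more than 10 lower, say that your gap need not reflect processing depth, while allowing that an additional task effect may exist. If it is not, publish the gap as unexplained.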